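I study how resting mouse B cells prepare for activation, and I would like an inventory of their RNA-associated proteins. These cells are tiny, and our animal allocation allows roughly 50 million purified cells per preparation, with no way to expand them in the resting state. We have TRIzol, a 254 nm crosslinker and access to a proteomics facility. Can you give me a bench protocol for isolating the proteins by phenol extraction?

Your most important choice is the crosslinker. Small cells supply little protein, and UV apparently links only a small share of what is bound to RNA. Mild formaldehyde recovers much more, so use it for the inventory.

1. Wash the cells and fix them in 0.1% formaldehyde in PBS for 10 minutes at room temperature. Quench with 125 mM glycine for 5 minutes and pellet them. Keep to this dose, because purity with stronger fixation is unestablished.
2. Lyse in 1 mL TRIzol, add 200 µL chloroform, centrifuge and retain the interphase. Repeat for three separations in total to remove free protein.
3. Precipitate with methanol. Resuspend in 100 µL of 100 mM triethylammonium bicarbonate, 1 mM MgCl₂ and 1% SDS, and heat at 95 °C for 20 minutes.
4. Cool, add 2 µg RNase A/T1 and incubate for two hours at 37 °C. Add another 2 µg and continue overnight.
5. Separate once more and precipitate the released proteins from the organic phase.

Before committing more animals, run formaldehyde, UV, uncrosslinked and no-RNase preparations and blot equal fractions. You want hnRNP C and SRSF1 to appear in an RNase-dependent manner, without histone H3 or actin. Measure your own gain over UV, since the supporting evidence covers only HEK293T cells and a handful of markers. Judge it by protein, because a few crosslinks are enough to make RNA recovery look excellent.

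When the proteomics returns, discard glycoproteins, which enter the interphase independently of RNA. Pick the cutoff giving the greatest true-positive rate minus false-positive rate on reference lists. Be lenient with ratios to the uncrosslinked control, because proteins with RNA recognition motifs can be recovered without crosslinking.

Treat the result as a list that may include indirect partners, and retest the important proteins with UV to establish direct binding.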